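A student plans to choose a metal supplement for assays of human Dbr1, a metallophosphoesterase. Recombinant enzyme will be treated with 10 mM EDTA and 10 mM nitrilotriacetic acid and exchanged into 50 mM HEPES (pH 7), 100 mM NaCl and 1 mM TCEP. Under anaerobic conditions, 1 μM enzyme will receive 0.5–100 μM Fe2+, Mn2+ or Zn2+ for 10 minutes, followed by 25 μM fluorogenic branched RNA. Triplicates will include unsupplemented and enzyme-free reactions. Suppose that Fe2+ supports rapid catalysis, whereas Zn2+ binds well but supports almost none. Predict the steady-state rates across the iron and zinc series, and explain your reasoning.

Let's follow the metal first. Dbr1 has a two-metal site, so 1 μM enzyme offers about 2 μM sites. Could native metal survive stripping, or trace metal return from the buffer? Some could, but we would see its activity in the unsupplemented reaction. To obscure the result, it would have to reactivate a large share of a micromolar enzyme pool, which is unlikely after two chelators and exchange into clean buffer. The likeliest stray metal, zinc, is nearly inactive anyway.

Where else can our added metal go? Without oxygen, iron stays ferrous and soluble at pH 7, and HEPES and TCEP compete only weakly. Leftover chelator would take the first additions, and the RNA will loosely bind some more. With a thorough exchange, these losses shift the titration somewhat to the right without changing which metal works.

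Now we follow the RNA. Cleavage separates fluorophore from quencher, and the enzyme-free wells account for any cleavage by metal alone. But we have only 25 substrate molecules per enzyme. If rapid means roughly one to a few turnovers per second, the substrate is gone in about 10–25 seconds. A slow first reading would miss the linear phase and flatten the iron series, so we need rapid mixing and immediate recording, or dilution of the loaded enzyme into substrate containing the same metal concentration.

We therefore predict iron rates that are low at 0.5 μM, where at most a quarter of the enzyme could hold two metals, then climb through the low micromolar range and level off as the sites fill. That rise partly reflects stoichiometry, so its midpoint isn't a true Kd. Zinc rates stay near zero throughout, because filling the sites produces an almost inactive enzyme, and zinc may even suppress the small unsupplemented background. Of the two, we choose Fe2+, at a plateau concentration and kept anaerobic.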